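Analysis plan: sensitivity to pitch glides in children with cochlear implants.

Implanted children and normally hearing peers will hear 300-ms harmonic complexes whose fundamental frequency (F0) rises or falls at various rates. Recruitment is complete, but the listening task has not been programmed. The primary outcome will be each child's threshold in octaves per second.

The natural first choice is to play one sweep, randomize its F0 and ask "up or down?" However, listeners answer partly by pitch height even when it is uninformative. Steep falls that start high get called "up", which no constant bias parameter corrects.

We will therefore play a reference of random direction, then its copy and its reversal in random order, and ask which differed. All three will span base to base × 2^(rate × 0.3), with the base drawn from 100–150 Hz on each trial. Rates will double from 0.17 to 11 octaves/s, because implanted children need roughly 2.5. That expectation rests on limited evidence, so we will adjust the range for each child.

Rising and falling targets will get separate Weibull fits against log rate, weighted by trial count. Children often plateau early, so Gaussian priors will be loose: 50 ± 10% for the floor and 0 ± 30% for lapses. Threshold will be where fitted accuracies give d′ = z(P_rising) + z(P_falling) = 0.77, with z the inverse normal function. Curves that never cross will be reported as unmeasurable.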